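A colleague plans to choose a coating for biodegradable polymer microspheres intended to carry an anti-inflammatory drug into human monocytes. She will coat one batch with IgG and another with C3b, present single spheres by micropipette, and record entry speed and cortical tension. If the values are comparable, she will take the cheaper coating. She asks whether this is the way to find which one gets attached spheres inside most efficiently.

The plan measures mechanics, which cannot show how many attached spheres never enter. Serum-free human neutrophils engulf C3b and IgG beads similarly by pipette but internalize proportionally fewer bound C3b beads in suspension. With monocytes and this polymer, that is a possibility to test.

Attach a fluorescent oligonucleotide to the spheres, equalize opsonin densities and incubate in suspension. Chill, then measure paired aliquots by cytometry with and without complementary quencher, verifying that it extinguishes free spheres. Within each donor, calculate the proportion of mean cell signal above background that remains. Choose the coating that retains more, and let price break a tie.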